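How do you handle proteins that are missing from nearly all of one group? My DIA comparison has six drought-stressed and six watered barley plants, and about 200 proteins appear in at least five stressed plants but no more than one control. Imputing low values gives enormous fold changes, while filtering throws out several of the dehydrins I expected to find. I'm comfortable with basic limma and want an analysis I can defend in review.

I'd analyse those proteins as a separate detection result, without imputing, and use limma for those with enough measurements in both groups. Near absence in controls is evidence of induction, but it can't give you a reliable fold change.

For the quantitative analysis, take normalised log2 intensities, require at least three values per group, leave the remaining gaps as NA and use eBayes with trend and robust set to TRUE. For everything else, report detection counts and observed intensities, described as "detected predominantly under drought". A plot showing every plant, with nondetections marked below the axis, will present the dehydrins well.

You can add Fisher's exact test, but it's weak with six plants per group. Six versus zero gives a two-sided p of 0.002, five versus zero or six versus one gives 0.015, and five versus one gives 0.08. Apply Benjamini-Hochberg across all proteins passing a filter that ignores group, because correcting only your selected 200 would be circular. Few may survive.

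If you need formal significance for these proteins, use limpa as the primary analysis instead. It models the probability of detection from precursor intensities and carries the uncertainty into limma, so it should feel familiar. proDA is a good alternative if you only have a protein matrix. Fold changes for nearly absent proteins still depend on the model, so emphasise direction and evidence. Choose the primary method now and show the other as a sensitivity check.

Before writing up, confirm that controls don't have fewer identifications overall and that treatment isn't confounded with batch or run order. Inspect chromatograms for your key proteins, looking for at least two unique peptides, since dehydrins share conserved segments and a lone control detection may be a false match. Proteins well above the detection limit in stressed plants are your strongest cases, and PRM on a handful would support any central claim.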